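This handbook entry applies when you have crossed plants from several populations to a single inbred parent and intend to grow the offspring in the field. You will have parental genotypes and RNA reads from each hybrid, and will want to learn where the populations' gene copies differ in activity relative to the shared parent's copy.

1. Sow contrasting populations in adjacent pairs within randomised blocks, and harvest them alternately. Alleles can respond unequally to changing conditions, so within about 90 minutes order may affect more ratios than population does.

2. Log order, time, team and position, because adjustment depends on these records.

3. Phase parental SNPs, remove biased reads by allele swapping and remapping, and count reads once per gene. This limits artificial imbalance.

4. Graph population against order. If the groups do not overlap, label the result confounded and harvest again, because a model would have to extrapolate.

5. Otherwise, fit log2(non-tester/tester) = population + block + team + cubic of order within team, where the tester is the shared parent. Use precision weights because depth varies, and a simpler curve for small experiments.

6. State how many genes track order and how many track population, and compare adjusted and unadjusted effects. Drift is hard to predict, so each experiment must measure its own.

7. Check that log ratios centre on zero, but treat this only as a counting check, since confounded samples can pass.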